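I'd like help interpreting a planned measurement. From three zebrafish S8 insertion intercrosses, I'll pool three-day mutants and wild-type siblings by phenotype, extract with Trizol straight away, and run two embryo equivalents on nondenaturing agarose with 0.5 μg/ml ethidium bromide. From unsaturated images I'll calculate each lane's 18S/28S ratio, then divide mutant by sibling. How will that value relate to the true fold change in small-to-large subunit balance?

Ethidium fluorescence is roughly proportional to RNA mass, and each small or large subunit carries one 18S or 28S molecule, respectively. Differences in length and dye binding between the two RNAs cancel when you divide mutant by sibling. Mutants may have fewer cells, but that dims both bands together and leaves their ratio intact. Degradation could skew it, usually by depleting 28S first, but immediate Trizol extraction makes substantial damage unlikely.

Your value should therefore approximate the true fold change in small-to-large subunit balance directly. For example, 0.6 means about 40% fewer small subunits per large subunit than in siblings. Report the mean and spread across your three crosses.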